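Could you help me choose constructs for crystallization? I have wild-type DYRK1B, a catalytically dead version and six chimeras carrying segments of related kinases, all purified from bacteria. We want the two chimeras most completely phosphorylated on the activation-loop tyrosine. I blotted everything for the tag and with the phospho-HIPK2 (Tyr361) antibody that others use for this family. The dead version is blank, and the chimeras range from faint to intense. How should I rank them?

The usual ranking divides phospho-signal by tag signal, but that could simply select the chimeras with the most phosphotyrosine outside the loop. Your dead control lacks every autophosphorylated site, so its blank lane locates none of them. Family resemblance and earlier use offer no assurance either, since this antibody detects bacterial DYRK1A even with its loop tyrosine replaced. Your swapped segments may also add or remove phosphorylatable tyrosines.

Before committing to crystal screens, do the following.

1. Change the loop tyrosine to phenylalanine in wild type and each serious candidate. Express these beside their parents and the dead control.
2. Blot with your antibody, any alternatives, a general phosphotyrosine antibody and anti-tag.
3. Accept an antibody only where the substitution abolishes its signal while other autophosphorylation persists. A completely blank mutant may just be inactive.
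4. With an accepted antibody, calculate (phospho-signal − dead background) / tag signal, omitting constructs whose tag is barely detectable. This gives only a relative measure.

Do not rescue a failing antibody by subtracting the mutant's signal, because its activity may differ. Instead, map the site by tandem mass spectrometry and check homogeneity by intact mass. Your present bands do show which preparations contain kinase that folded into an active form.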